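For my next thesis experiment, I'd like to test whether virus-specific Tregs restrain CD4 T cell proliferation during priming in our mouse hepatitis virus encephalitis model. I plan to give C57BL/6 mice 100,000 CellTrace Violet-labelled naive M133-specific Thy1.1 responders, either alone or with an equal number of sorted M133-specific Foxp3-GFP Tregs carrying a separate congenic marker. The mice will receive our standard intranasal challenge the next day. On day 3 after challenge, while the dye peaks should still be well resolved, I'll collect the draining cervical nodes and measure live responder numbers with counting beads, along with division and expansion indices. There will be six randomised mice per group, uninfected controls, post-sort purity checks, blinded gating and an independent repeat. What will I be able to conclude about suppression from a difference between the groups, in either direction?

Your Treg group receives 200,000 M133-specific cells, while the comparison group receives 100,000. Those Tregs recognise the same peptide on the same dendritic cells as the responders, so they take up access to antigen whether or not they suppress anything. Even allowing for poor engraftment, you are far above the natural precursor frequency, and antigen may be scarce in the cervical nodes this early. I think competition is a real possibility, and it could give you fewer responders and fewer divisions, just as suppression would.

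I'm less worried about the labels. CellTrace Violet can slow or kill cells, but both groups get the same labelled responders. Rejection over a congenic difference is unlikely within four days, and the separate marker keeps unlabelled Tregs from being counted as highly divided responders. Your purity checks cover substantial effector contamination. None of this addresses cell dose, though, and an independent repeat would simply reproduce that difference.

Before assigning a cause to any difference, though, ask whether the node still holds all the cells that divided there. Responders leave after several divisions, and Tregs could change when they go. If divided cells leave control nodes but stay in nodes with Tregs, you could find higher counts and greater dye dilution despite real suppression. Earlier departure could mimic suppression instead. Beads and both indices describe only the cells that remain, so this harvest cannot settle the question in either direction.

I'd harvest both groups on days 3, 4 and 5, taking absolute responder counts and dye profiles from the draining nodes, spleen and brain. More divided cells in the node with fewer elsewhere would suggest retention. Less dye dilution with lower numbers across the sites would support reduced proliferation, provided Annexin V staining shows no extra death. To settle the cell dose concern, include a group with conventional M133 cells in place of Tregs before attributing that restraint to regulatory function.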